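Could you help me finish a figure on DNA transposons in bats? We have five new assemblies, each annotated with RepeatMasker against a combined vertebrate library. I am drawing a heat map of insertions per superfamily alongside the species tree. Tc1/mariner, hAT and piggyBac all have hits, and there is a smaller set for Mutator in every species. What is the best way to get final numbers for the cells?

Most people would start by dropping weak hits and merging fragments. Neither step tests the superfamily names, which come straight from the library. Mammalian Mutator reports have lacked transposase backing, and your five species could agree merely because they share one misfiled entry. I would proceed as follows.

1. Collect the consensuses behind your cells and translate any unverified ones in all six frames.
2. Assemble reliable transposases spanning the superfamilies, including varied Mutator clades, hAT and P, but none of your candidates. Reserve some divergent Mutator proteins as positive controls.
3. Spend most of your effort adding candidates to a curated DDE domain alignment. Accept those whose catalytic residues and conserved surroundings match, and use a maximum-likelihood tree for ambiguous ones that align.
4. Admit noncoding families only when their ends and target site duplications connect them to an accepted family.
5. Screen each bat by tBLASTn, one query per clade, and assess new families similarly.

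Colour the cells using accepted families only. Label cells without any "none confirmed", giving raw counts in the legend. Whether vertebrates have true Mutator elements is a question this may leave open.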